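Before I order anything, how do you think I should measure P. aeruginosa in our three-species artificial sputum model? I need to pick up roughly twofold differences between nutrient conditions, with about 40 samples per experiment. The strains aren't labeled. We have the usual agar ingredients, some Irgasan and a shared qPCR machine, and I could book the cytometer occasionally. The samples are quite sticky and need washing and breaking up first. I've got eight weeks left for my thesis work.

I'd count colonies on Vogel-Bonner minimal (VBM) agar, with citrate as the only carbon source. It's cheap and manageable for 40 samples. Avoid pairing PBS with LB-Irgasan plates: half an hour in PBS can leave live cells unable to grow on them, an uneven loss that could mimic or hide a twofold difference.

Break samples up with an equal volume of 0.1% DTT for 15 minutes and vigorous vortexing before washing, since leftover clumps will be your main error. Dilute in a 96-well plate and spot 10 µL five times per dilution, aiming for about 100 colonies in total. Start with six independent cultures per condition.

Recovery from sputum is uncertain, so in week one, check that fully processed P. aeruginosa alone counts equally on selective agar and plain LB, and that neither partner grows. If VBM fails, test LB agar with 5 µg/mL Irgasan, added from an ethanol stock after autoclaving. Use LB for the DTT, washes and dilutions, working quickly and keeping samples cool.

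Freeze aliquots for species-specific qPCR in case selection fails, though it also detects dead cells. Skip cytometry with unlabeled, sticky samples.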